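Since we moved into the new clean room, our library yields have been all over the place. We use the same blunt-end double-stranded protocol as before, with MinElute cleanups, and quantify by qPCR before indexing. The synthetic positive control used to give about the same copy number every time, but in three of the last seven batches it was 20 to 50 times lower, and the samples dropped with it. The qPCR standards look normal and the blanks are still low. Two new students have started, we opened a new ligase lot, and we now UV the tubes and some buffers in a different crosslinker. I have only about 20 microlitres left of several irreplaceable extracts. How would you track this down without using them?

My first bet is a batch-wide handling slip, especially at the MinElute steps, followed by the UV treatment and then the ligase. The control drops too, so you can solve this without any extract. Start by lining up the seven batches against operator, reagent aliquots and what was irradiated.

For handling, check for PE made up without ethanol, a skipped dry spin, elution buffer missing the membrane, and viscous PEG poorly mixed into the ligation. Make fresh buffers and watch each student run a batch. The new crosslinker may deliver a much higher dose, so measure it, and keep enzymes, adapters, ATP and dNTPs out of it. A bad ligase lot should fail consistently, but a mishandled tube or repeatedly thawed ATP buffer could be intermittent, so use single-use aliquots.

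Then have an experienced person run the control in triplicate with fresh, unirradiated materials and a trusted ligase, alongside versions swapping in only the irradiated items or the new lot. Have both students run the baseline too. Also requantify a failed library at 1:10 and 1:100, as normal standards don't exclude inhibition.

If that is inconclusive, measure the control with internal primers after each cleanup. Lost DNA implicates purification, while retained DNA lacking adapters implicates the enzyme steps or adapter mix.

Return to the precious extracts after three good batches that include an expendable ancient extract, and commit only 5 microlitres at first.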